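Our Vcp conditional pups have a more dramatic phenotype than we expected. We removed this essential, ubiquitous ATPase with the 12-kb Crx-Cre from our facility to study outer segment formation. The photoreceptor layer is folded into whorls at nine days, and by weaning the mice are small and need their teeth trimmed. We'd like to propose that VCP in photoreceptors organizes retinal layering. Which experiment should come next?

Repeat the deletion with the 219-kb BAC-Crx-Cre before making that claim. Your driver also removes Vcp from pigment epithelium and parts of the brain, and the poor growth and dental trouble point beyond photoreceptors. Confirm with a tdTomato reporter that the replacement spares the pigment epithelium, then examine nine-day retinas by histology and electron microscopy. If layering and growth are preserved but outer segments still fail, claim only the outer segment requirement. This driver effect is documented for only one gene pair, so let the new cross settle it for Vcp.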